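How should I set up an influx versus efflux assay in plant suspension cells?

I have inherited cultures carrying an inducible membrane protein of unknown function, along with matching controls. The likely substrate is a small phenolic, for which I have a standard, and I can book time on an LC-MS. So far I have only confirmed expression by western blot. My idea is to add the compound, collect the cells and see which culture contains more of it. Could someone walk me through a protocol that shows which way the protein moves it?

Best answer: The most important change is to count every form of the compound, on both sides of the membrane. Plant cells often attach sugars to phenolics so fast that most of what they hold is glycoside. Overexpressing an exporter can shrink that pool even as the free compound rises, so your design could give the answer backwards.

1. Run fed and unfed controls on the LC-MS to identify derivatives and background. Look for gains of 162.053 Da per hexose, allowing for several isomers. If metabolism is negligible, the parent in cells and medium is all you need.
2. Feed both cultures at equal density after identical induction treatment. Filter, and freeze cells and medium at once.
3. Extract the cells in acidified methanol. Quantify parent and conjugates in both fractions, calibrating the conjugates against a glycoside standard. If instrument time falls through, assay before and after β-glucosidase, and confirm that digestion is complete.
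4. Add up the moles of all forms per incubation to get C for cells and M for medium. The retained fraction is C/(C + M). Also calculate recovery, (C + M)/amount added, because uneven losses can pass for transport.
5. Compare the cultures. Reduced retention with more in the medium points to net efflux, and the opposite points to influx. If only the ratio of free to conjugated compound moves, suspect metabolism or compartmentation.

Why the free pool can rise is unproven, but transporter in internal membranes may contribute. Such a pool is likely if your protein is enriched less than H⁺-ATPase in purified plasma membranes relative to microsomes. If you can get silenced plants, losing an exporter should leave less in root exudates and more conjugates in roots.

None of this identifies which form crosses the membrane. That takes a cell-free system, such as purified protein in liposomes.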